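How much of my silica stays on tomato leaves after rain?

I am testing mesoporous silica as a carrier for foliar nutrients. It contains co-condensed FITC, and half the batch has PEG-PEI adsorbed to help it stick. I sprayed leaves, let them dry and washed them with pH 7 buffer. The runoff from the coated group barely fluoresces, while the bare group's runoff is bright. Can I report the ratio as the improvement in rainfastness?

Not yet, because equal amounts of runoff silica could give you that picture. Adsorbed PEG-PEI can make these particles around 5 to 20 times dimmer at neutral pH, although a cationic surface might lead you to expect brighter fluorescein. That range has little evidence behind it, so test your own sprays. Dilute them to equal silica concentration, read at one gain, and calculate R = (coated − blank)/(bare − blank).

Then measure the runoff this way:

1. Make a separate dilution series from each spray, using washings from unsprayed leaves as diluent and blank.
2. Bring standards, blanks and samples to 1 M NaOH and rock overnight. The silica dissolves, leaving all the dye in the same alkaline surroundings.
3. Excite at about 490 nm and read at 520 nm.
4. Divide each blank-subtracted signal by its own formulation's slope, then multiply by runoff volume.

Compare the fractions of applied silica washed off, remembering that any leaked dye is counted too. Also repeat R on the digested sprays. Movement towards 1 implicates the dye's environment, whereas a lasting gap suggests dye was lost during coating.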